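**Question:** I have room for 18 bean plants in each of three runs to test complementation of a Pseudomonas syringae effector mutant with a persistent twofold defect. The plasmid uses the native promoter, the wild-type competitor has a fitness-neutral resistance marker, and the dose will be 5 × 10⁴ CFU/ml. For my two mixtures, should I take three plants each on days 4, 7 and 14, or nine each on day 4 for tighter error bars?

**Best answer:** With such a small effect, people will ask about marker cost, but yours is neutral. The bigger issue is that one design stakes everything on an early moment. If a response hasn't begun by then, replication just gives you a precise zero for something that would have worked.

Cell biologists meet this with blood-brain barrier cultures. Mouse stem-cell versions need about a week to become tight, against two days for many human ones. The reason is unknown, but no number of day-2 measurements would reveal how well they finally seal.

Your nine early plants could similarly give a convincing match between mutant and complement, and send you hunting for a second mutation that doesn't exist.

Spread the harvests. In bean, a plasmid can correct a subtle effector defect much later than the defect appears, native promoter notwithstanding. You may see nothing on day 4, partial rescue or none on day 7, and wild-type performance on day 14. Altered expression from the plasmid might be responsible, and the dates come from few genes, so treat them as a starting point.

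Write down day 14, deep in the population plateau, as the primary endpoint before inoculating. Sample both mixtures every time, and analyze log competitive indices with confidence intervals. Call the result consistent with full rescue if the complement then exceeds the still-attenuated mutant and is indistinguishable from 1.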